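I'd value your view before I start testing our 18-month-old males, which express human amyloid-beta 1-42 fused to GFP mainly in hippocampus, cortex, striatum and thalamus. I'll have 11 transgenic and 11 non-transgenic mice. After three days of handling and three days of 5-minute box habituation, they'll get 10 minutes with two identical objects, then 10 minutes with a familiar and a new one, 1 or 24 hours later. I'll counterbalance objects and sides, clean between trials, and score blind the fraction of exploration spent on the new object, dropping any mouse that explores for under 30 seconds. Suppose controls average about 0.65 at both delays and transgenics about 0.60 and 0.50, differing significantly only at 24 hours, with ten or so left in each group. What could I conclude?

With expression in striatum and thalamus, I would first ask whether your transgenics move or explore differently. Using a fraction cancels overall activity during the test, but it does not cancel poorer learning if they spend less time with the original objects. To explain your result, though, reduced drive, poor vision or indifference to novelty would have to spare much of the preference at 1 hour and abolish it at 24 hours. Those problems should affect both delays, and with only about one mouse per group excluded, gross inactivity or selective dropout is unlikely. Weaker initial learning could fade sooner, so compare sample-phase exploration times, which you will already have on video.

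The two delays also need to be comparable. If the same mice do both, use fresh object sets and balance the order. Controls holding at 0.65 argue against the later test simply being unworkable. However, significance at only one delay does not establish that the deficit grows with time. The gaps are 0.05 and 0.15, and ten mice per group may not resolve that difference, so test the genotype by delay interaction and each mean against 0.50.

Finally, non-transgenic mice also lack GFP and the transgene insertion. That leaves the behavioural comparison intact, but limits attribution to amyloid-beta itself.

I would go ahead, and with those results conclude that 18-month-old transgenic males have impaired object recognition memory at 24 hours, performing at chance, with no deficit detected at 1 hour. If their 0.60 is above chance and sample exploration is similar, poorer long-term retention is the likeliest reading and altered activity is an unconvincing alternative. Reserve the claim of faster forgetting for a supported interaction, and describe the deficit as a phenotype of this line, without assigning it to one brain region or claiming that short-term memory is entirely normal.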